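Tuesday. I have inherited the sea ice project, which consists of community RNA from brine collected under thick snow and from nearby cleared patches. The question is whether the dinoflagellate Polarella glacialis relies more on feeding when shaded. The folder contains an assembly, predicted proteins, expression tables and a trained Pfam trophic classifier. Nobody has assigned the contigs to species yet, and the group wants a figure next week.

Whatever I call Polarella will be just the transcripts that resemble my reference. If that reference lacks genes used in shade, the classifier will read them as switched off. I could gain or lose a snow effect simply by picking a database.

So I need two sets of bins. I'll check EukProt and PhyloDB for Polarella, supplement them if necessary, and search each with the same settings. I must look up where their transcriptomes came from, since identical sources would make agreement cheap.

Both sets then get the same feature selection, zero filling, training scaler and completeness filter. My figure will have one row per database, with blanks for inadequate profiles.

Underneath, I'll plot each bin's summed transcripts per million for KEGG photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Shaded algae also burn reserves, so catabolism won't prove ingestion.

I'll propose a shading response only if both rows show it and the pathways support it. I don't know how often references reverse calls in ice communities, so I have to check ours directly.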